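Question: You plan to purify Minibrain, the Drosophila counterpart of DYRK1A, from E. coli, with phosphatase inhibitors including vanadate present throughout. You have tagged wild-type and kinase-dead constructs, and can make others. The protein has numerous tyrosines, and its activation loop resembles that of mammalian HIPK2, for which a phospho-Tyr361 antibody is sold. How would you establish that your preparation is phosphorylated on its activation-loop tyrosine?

Model answer: Loss of phosphate during purification is the usual fear, but the inhibitors guard against it. The harder problem is telling one self-modified residue from its neighbours using only an active and an inactive enzyme. Inactivation empties every such site together, so a disappearing band shows dependence on activity, wherever the antibody actually binds.

Using the HIPK2 antibody on these two constructs could thus credit the loop with phosphate that lies elsewhere. With bacterially expressed DYRK1A, it still gives a band when the loop residue, Tyr321, is replaced by phenylalanine, probably by binding other phosphotyrosines. Similar loops therefore don't establish specificity. Minibrain may have different phosphorylatable tyrosines, so the same failure is a suspicion to be tested.

I would make the corresponding phenylalanine mutant and express all three proteins identically. I would probe them with candidate antibodies and a general phosphotyrosine antibody, normalising to the tag with kinase-dead as background. Signal remaining in the site mutant would limit that antibody to reporting tyrosine autophosphorylation. Loss of signal would support the assignment only if the mutant still autophosphorylated elsewhere. If the controls were ambiguous, I would map the residue by tandem mass spectrometry.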